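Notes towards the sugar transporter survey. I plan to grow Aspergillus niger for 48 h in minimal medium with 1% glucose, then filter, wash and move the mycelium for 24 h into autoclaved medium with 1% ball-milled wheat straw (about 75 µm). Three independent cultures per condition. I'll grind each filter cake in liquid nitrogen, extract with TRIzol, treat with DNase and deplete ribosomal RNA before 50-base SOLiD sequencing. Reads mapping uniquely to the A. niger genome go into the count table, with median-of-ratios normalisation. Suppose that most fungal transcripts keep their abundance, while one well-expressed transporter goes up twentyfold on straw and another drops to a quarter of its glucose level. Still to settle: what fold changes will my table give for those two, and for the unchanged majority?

The table should give about 20 for the induced transporter, about 0.25 for the repressed one and about 1 for the unchanged majority, all as straw over glucose. In log2 terms, these are roughly +4.3, −2 and 0, with the usual scatter among three cultures.

The filter cake will contain straw as well as mycelium, so could wheat RNA distort the comparison? It would have to be abundant and also be counted as fungal, or else take up so much of the library that too few fungal reads remained. Neither is likely. Straw is dead, dry tissue with little RNA to begin with, and mine will have been autoclaved and then left for 24 h with a fungus that secretes nucleases. Whatever survives should be tiny beside the RNA from living mycelium.

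The counting gives further protection. Wheat and Aspergillus are so distant that very few 50-base wheat reads would align to the fungal genome. The best candidates are conserved ribosomal sequences and a few housekeeping genes, which would not add counts to these transporters. Unmapped wheat reads never enter the table and would only cost a little depth.

Normalisation deals with any such loss. Median-of-ratios takes each library's size factor from the typical gene, and most of my genes are unchanged, which is the condition it needs. Even if the straw libraries gave 10% fewer usable reads, the counts and size factors would fall together and leave the fold changes intact. For the same reason, a few strongly induced genes will not drag the others down appreciably.

Both transporters are compared with themselves across conditions, so gene length cancels too. I'll keep the protocol as planned and expect a twentyfold rise and a fourfold fall against a background centred on no change.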